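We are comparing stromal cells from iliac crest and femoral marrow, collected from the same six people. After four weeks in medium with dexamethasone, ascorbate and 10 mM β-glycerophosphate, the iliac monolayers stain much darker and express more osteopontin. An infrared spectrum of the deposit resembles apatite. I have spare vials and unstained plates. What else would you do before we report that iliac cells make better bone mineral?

Reporting now could mistake greater phosphate exposure for better bone formation. Iliac cells may merely split β-glycerophosphate faster. That release also fluctuates by person, week and feed, and the resulting phosphate can boost osteopontin and drive precipitation that passes infrared inspection.

Start with your unstained plates. Rinse them in Tris-buffered saline, never PBS, and scrape the layers into 1 M HCl. After 48 hours at 37 °C, centrifuge and run the o-cresolphthalein complexone calcium assay and the malachite green phosphate assay. Calculate calcium over phosphate in moles. If the darker cultures sit well under the bone value of 1.63, their extra material is probably precipitate.

Next, thaw the paired vials and repeat the induction with 3 mM sodium phosphate, pH 7.4, as the only phosphate supplement. Include induced, unsupplemented wells for the expression comparison. Not every laboratory gets the same outcome, so measure phosphate before and after feeds to see that it holds level.

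Claim an iliac advantage only if it survives equal dosing with a bone-like ratio, and use X-ray diffraction before calling the deposit apatite.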